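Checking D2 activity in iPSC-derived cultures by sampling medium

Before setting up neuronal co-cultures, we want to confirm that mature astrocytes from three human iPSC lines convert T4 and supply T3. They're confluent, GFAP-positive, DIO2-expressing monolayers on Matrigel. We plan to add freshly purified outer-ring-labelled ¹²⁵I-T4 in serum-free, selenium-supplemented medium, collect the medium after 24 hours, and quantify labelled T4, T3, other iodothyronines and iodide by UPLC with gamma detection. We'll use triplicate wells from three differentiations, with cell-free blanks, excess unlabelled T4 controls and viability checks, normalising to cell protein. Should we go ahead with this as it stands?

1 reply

The main question with a 24-hour incubation is whether the enzyme stays active throughout. D2 is short-lived, and processing T4 promotes its ubiquitination and degradation, so a heavy substrate load can suppress the activity being measured. Radiolabelled T4 is normally used at tracer levels, though, and intact cells keep making new enzyme and supplying its reducing cofactor. Your selenium supports that synthesis. Some slowing overnight would affect an initial-rate estimate, but you only need to establish conversion.

Next, the product could disappear as it forms. Astrocytes can express D3, which turns T3 into 3,3'-T2 and diverts T4 into reverse T3. Both products keep the outer-ring label, so your UPLC separation should reveal that route if it is active. Some T3 will also remain inside the cells, but a day allows ample time for transporter-mediated exchange with a much larger volume of medium. Whatever survives and gets out is the pool that neighbouring neurons could use, which makes medium the appropriate thing to sample.

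A false positive could come from contaminated tracer or radiolysis during the incubation. Fresh purification deals with the starting material, and cell-free blanks age alongside the samples. You are also measuring T3 directly, so the conclusion does not rest on free iodide. Suppression by excess cold T4 would show that conversion is saturable, as expected of D2 in these DIO2-expressing cells.

Finally, serum withdrawal could alter the cultures before collection. Mature, confluent astrocytes generally tolerate a day without serum and divide little, while your viability checks and protein normalisation cover cell loss. Leaving serum out also avoids binding proteins that would hold much of the tracer away from the cells.

Yes, go ahead as it stands. With three lines and independent differentiations, this is very likely to give you a clear answer on whether your astrocytes release T3 made from T4.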